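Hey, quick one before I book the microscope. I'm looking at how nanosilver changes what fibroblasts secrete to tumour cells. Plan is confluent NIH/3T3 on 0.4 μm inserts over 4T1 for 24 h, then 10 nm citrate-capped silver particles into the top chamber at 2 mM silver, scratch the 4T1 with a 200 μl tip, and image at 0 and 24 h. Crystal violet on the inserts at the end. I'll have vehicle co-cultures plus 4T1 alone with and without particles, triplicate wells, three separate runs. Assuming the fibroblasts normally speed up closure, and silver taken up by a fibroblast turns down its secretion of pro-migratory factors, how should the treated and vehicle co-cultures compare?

Small silver particles are taken up by cells and release silver ions, which attack thiols, mitochondria and membranes. Your 2 mM is about 216 μg/ml, while 10 nm particles typically harm cultured fibroblasts at roughly a few to a few tens of μg/ml. Could the fibroblasts be leaking their contents instead of adjusting their secretion? At this dose, applied directly for 24 h, I'd expect most to be damaged or dead.

The treated co-cultures will probably close more slowly than vehicle, but you couldn't attribute that to altered secretion. You would be losing live fibroblasts and releasing their contents, while ions and some particles cross the 0.4 μm pores and may poison the 4T1 too. Your 4T1-only wells address direct toxicity but can't separate fibroblast death from signalling, and crystal violet would probably just reveal stripped inserts afterwards.

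Hold off on the booking and titrate on confluent 3T3, roughly 5 to 200 μM silver, with live/dead staining. Then run the co-culture at a dose that leaves both lines intact.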